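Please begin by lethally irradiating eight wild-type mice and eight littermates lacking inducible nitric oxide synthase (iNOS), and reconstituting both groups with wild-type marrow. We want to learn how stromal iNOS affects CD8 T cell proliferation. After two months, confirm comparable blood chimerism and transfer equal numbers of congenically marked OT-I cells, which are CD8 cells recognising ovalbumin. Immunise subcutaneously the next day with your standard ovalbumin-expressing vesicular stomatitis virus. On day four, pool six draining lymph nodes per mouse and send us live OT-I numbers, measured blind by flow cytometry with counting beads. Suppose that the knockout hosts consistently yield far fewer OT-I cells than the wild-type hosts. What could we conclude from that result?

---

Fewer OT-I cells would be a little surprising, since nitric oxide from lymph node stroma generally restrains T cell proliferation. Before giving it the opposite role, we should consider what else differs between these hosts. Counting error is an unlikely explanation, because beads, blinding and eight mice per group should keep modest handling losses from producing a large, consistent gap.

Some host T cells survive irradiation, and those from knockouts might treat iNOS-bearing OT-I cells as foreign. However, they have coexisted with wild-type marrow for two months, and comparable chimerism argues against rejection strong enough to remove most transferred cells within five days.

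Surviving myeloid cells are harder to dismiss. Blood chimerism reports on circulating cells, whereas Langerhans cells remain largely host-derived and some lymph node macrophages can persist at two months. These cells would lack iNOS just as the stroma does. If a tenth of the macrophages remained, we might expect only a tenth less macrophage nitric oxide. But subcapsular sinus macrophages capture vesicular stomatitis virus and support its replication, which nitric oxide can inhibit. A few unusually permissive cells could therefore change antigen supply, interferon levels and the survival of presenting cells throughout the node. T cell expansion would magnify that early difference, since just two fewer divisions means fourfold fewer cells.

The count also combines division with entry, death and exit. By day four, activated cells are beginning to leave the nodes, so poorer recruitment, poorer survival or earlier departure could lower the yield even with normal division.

Of these, entry deserves a closer look, since we have removed a source of a vasodilator from hosts whose vessels have also been irradiated. A responding node normally gathers lymphocytes from the blood and enlarges. If that fails, fewer precursors meet antigen, and unrelated lymphocytes should be scarce too. Counting only OT-I cells would conceal this.

We could not predict such a failure from the protocol. That it can happen has been observed in experiments with these chimeras, whose nodes sometimes do not swell although those of unirradiated knockouts do. Support is limited, and impaired vasodilation is only a proposed cause.

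We can therefore be sure of a lower yield, but cannot say whether stromal iNOS helps or hinders proliferation. We should add unimmunised animals for each chimera type and compare the fold rise in total and bystander cells, running unirradiated mice of both genotypes in parallel. Only if swelling is comparable should we read the counts as expansion, and even then the effect would belong to radioresistant cells, macrophages included.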